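When little protein comes off a nickel purification column, it is easy to conclude that the bacteria made little. Yet tagged proteins fused to positively charged peptides can be present, soluble and simply flowing past, possibly with their tags hidden. Incubation with a mild detergent improves their capture. Any method that depends on grasping one site can confuse an obstructed target with a missing one.

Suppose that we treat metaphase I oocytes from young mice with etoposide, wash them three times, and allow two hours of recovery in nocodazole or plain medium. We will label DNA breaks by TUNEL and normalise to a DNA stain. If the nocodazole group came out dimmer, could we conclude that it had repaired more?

The broken ends correspond to the tag, and the labelling enzyme to the column. If the ends are obstructed in one group, its repair will be overstated, whatever the normalisation.

Damaged bivalents do become disorganised when they recover without microtubules, and TUNEL can fall below that of repairing controls although damage remains. The dimmer signal would therefore be probable under-detection. Drug-only and immediately fixed controls can miss this, because the change needs damage and spindle loss together over the recovery period.

No detergent rescue is established here. Instead, score the fraction of cruciform bivalents, and measure damage in reserved oocytes by comet assay, which lyses them first. Claim better repair only if the comet tails agree.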